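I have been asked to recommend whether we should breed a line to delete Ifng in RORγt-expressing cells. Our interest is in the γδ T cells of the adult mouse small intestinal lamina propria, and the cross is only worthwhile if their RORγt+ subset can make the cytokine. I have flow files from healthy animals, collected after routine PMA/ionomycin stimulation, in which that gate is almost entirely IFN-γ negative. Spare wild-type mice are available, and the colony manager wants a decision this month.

I cannot reject the cross from these files. This population yields hardly any IFN-γ with PMA/ionomycin alone even when it is capable, so the plots would look much the same either way. The breeding decision needs a fresh measurement after IL-23 priming.

Repeating the assay with only IL-12 priming could also mislead me. It finds IFN-γ single producers about as well, but elicits fewer cells making IL-17A and IFN-γ together, which would shrink our apparent target population. These cells may favor IL-23 because they keep their type 3 program, receptor included, when they gain Tbet.

I will divide each new preparation four ways, using complete medium at 37°C and final concentrations throughout. The deciding well gets 40 ng/mL mouse IL-23, a comparison well gets 20 ng/mL IL-12, and two wells get no cytokine. All sit for 3 hours with secretion unblocked. Both primed wells and one unprimed well then receive 50 ng/mL PMA, 750 ng/mL ionomycin and monensin as 1 µL/mL GolgiStop. The last receives only monensin. After 3.5 more hours, I will wash in cold PBS, stain for viability and surface markers, then fix, permeabilize and stain RORγt, IL-17A and IFN-γ.

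For each mouse, I will add the double producers to the IFN-γ single producers, divide by live RORγt+ γδ T cells, multiply by 100 and subtract the monensin-only percentage. The evidence favoring IL-23 over IL-12 is slim, so my paired wells will establish the margin here.

If the IL-23 well is blank, I will verify the cytokine's activity and the cells' Tbet expression before advising against breeding. Bright IL-17A would only tell me that activation occurred.

If clear producers appear, the cross meets our requirement. My recommendation will list both subsets and the stimulus, and explain that inducible capacity does not establish what the cells secrete in the animal.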